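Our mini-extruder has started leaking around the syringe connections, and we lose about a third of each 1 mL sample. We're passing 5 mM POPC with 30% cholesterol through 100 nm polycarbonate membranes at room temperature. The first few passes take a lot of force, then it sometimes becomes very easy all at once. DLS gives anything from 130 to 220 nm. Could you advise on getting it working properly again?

The sudden easing most likely means the membrane has torn or slipped, letting large vesicles through, while the preceding back pressure is forcing liquid past the seals. Reduce that pressure and check the connections:

- Hydrate thoroughly dried lipid for 30 to 60 minutes at 45 °C, then do five to ten freeze-thaw cycles to break up multilamellar vesicles.
- Extrude at 40 to 45 °C, starting with a 400 or 200 nm membrane. Your mixture is fluid at room temperature, but cholesterol stiffens it.
- Inspect the O-rings, Teflon inserts and syringe tips, and replace anything flattened, scored or cracked. Tighten removable needles and seat the syringes fully.
- Assemble with fresh, wetted filter supports and a centred membrane, tightening only by hand.
- Make 21 slow passes at 100 nm, finishing in the receiving syringe so that unextruded material stays behind.

Run buffer through first, which also fills the dead volume and improves recovery. A leak with buffer points to worn or loose fittings, whereas one only with lipid points to excessive pressure. If buffer is hard to push, check for blocked needles or a paper separator left on the membrane.

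Expect roughly 110 to 140 nm with a polydispersity index around 0.1 or below. If resistance suddenly vanishes again, replace the membrane and re-extrude, diluting to 2 mM if it remains stiff.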